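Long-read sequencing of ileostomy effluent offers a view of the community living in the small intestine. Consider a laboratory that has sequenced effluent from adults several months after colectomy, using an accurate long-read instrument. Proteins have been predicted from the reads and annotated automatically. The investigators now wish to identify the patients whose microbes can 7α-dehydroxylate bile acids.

Such annotations arise by resemblance: each protein takes the name of a similar reference. BaiA, BaiB, BaiCD, BaiF and BaiH belong to large families, which probably explains why communities without producers can show all five. Greater read length does not correct a tally of names, and a majority vote still overcalls capacity.

Anchor the decision on baiE. Search for all eight proteins alongside homolog decoys, using references from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. Begin with 80% identity over at least 30 residues and two independent molecules per gene. Narrow references miss real carriers, whereas permissive thresholds admit distant baiE-like genes lying outside complete operons.

Examine the genes separately. A sample is positive if baiE is joined by baiG or baiI, with the five common genes expected alongside. It is negative if all three are undetected, subject to sequencing depth. Other patterns need inspection, with baiE deciding where necessary, since genuine producers can lack either supporting gene.

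The rule is provisional and should be checked against bile acids measured in some of the effluents.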